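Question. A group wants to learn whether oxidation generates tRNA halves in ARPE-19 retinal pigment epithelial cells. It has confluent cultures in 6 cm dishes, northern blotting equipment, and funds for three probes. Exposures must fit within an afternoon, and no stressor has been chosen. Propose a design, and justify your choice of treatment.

Model answer. The design requires one agent to represent a broad class of stress. Agents grouped under one name can act on different steps of a pathway, some by unrelated chemistry, so the choice can decide the conclusion.

Two steps matter here. RNases begin cutting on release from their inhibitor RNH1, and halves accumulate further when oxidation inhibits RTCB, which probably religates nicked tRNAs. In U2OS cells, arsenite triggers release alone, and does so despite the antioxidant N-acetylcysteine (NAC), inviting an unjustified yes. Hydrogen peroxide inhibits RTCB alone and gives few halves, inviting an unjustified no. Menadione produces both effects, and NAC eliminates them. Reports from other laboratories are inconsistent, so for retinal cells this is a hypothesis to verify.

The group should begin with the U2OS condition, 100 µM menadione for two hours, alongside vehicle, 5 mM NAC, and menadione plus NAC. Rescue should be confirmed with a non-thiol antioxidant, because NAC can react with menadione. Two probes should detect the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. The third should detect precursor tRNA-Tyr fragments, which report RTCB inhibition.

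Precursor fragments without halves would suggest that the RNases remain bound, whereas modest halves without fragments would suggest that RTCB remains active. Dose and time should be adjusted to find a condition in which both signals appear and antioxidants remove them.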